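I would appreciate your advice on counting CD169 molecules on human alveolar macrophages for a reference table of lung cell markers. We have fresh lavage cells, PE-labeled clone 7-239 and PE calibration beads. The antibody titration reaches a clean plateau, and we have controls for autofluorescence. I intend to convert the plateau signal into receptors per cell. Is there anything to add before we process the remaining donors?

Add clone 7D2, and check whether your plateau leaves receptors uncounted. The macrophage's own sialic acids may occupy CD169, and high affinity does not protect 7-239 from that interference. Beads only calibrate the antibody that actually bound. Although 7D2 is also a blocking antibody, masking affects it far less.

1. Divide each pilot sample in two. Give one portion Clostridium perfringens neuraminidase at 0.4 U/ml for an hour at 37 °C, and incubate the other in buffer. Look for a loss of MAL-II staining.
2. Titrate the two antibodies individually on both portions.
3. Subtract background, then find each antibody's fold change in median fluorescence with digestion.
4. Divide the 7-239 fold change by the 7D2 fold change. A value consistently above one, with 7D2 almost flat, means that your original stain missed receptors. This index is uncalibrated, so do not use it as a correction factor.

In that case, base the table on 7D2 and label the values as approximate antibodies bound per cell. Should both signals rise substantially, assess abundance by surface biotinylation and immunoblotting. The pilot matters because this behavior is known from one overexpressing line, and your macrophages may show no shift.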